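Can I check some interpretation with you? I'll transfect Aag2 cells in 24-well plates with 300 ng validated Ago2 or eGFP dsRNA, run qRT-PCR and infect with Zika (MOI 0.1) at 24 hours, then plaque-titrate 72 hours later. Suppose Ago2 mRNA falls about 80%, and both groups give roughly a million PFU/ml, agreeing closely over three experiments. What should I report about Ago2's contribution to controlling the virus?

Let's imagine that Ago2 strongly restricts Zika and we missed it. Our qRT-PCR measures mRNA at infection, so it cannot see surviving protein or later recovery. Ago2 also carries out its own knockdown, which limits how far we can deplete it.

How much would that hide? The remaining protein would have to provide nearly full restriction throughout infection. Yet dsRNA silencing in mosquito cells generally lasts several days, and at MOI 0.1 much of the virus is made in later rounds, after protein has had time to decline. With validated dsRNA and 80% knockdown, we would expect a strong, dose-sensitive restriction to show at least partly, although a modest one could escape us.

We might also have sampled a plateau. A million PFU/ml is not obviously a ceiling, but one endpoint cannot exclude faster early growth.

We should report that reducing Ago2 mRNA by about 80% did not detectably change infectious Zika yield at 72 hours in Aag2 cells, giving the titre ratio and its confidence interval. The likeliest reading is that Ago2 is not a major limit on yield under these conditions. Claiming that it has no antiviral role would require a time course and either a knockout or a reporter confirming loss of silencing.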